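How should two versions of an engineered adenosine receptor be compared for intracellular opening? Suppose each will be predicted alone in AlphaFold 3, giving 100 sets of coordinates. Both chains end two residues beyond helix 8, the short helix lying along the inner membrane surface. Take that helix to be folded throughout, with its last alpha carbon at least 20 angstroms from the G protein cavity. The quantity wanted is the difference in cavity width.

Each model supplies a width w, the distance between two chosen alpha carbons on opposite walls. That number says nothing about what lies between them. If a fraction f of models have their own tail in the cavity, then

mean w = (1 − f) × mean empty width + f × mean occupied width.

The ordinary average therefore describes an empty cavity when f is zero. For human PAR1 without partners, f is substantial, since AlphaFold 3 frequently lodges that receptor's long disordered tail there. One must then predict a tailless version and compare distributions to learn whether the widths depend on the tail.

Now find f for the engineered receptor. Successive alpha carbons are about 3.8 angstroms apart, so two residues extend at most about 2 × 3.8 = 7.6 angstroms. Even a long side chain cannot make up the rest of a 20-angstrom gap. Hence f = 0, and the second term vanishes.

Keep both sequences unchanged, measure the same atom pair in every model, and compare the two width distributions directly.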